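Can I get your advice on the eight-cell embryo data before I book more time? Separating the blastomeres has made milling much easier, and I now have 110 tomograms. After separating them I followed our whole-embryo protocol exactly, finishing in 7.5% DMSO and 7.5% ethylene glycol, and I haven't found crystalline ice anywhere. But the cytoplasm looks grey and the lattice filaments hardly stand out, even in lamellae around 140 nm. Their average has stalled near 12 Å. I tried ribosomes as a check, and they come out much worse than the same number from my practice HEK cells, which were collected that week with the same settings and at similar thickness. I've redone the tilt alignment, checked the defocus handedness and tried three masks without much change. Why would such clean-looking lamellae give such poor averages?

My best bet is the cryoprotectant. The whole-embryo dose is about three times what separated eight-cell blastomeres need, assuming yours are mouse. DMSO and ethylene glycol enter the cell, and at 15% combined they can raise the background density and reduce protein contrast. If the cells are still osmotically shrunken at freezing, crowding makes that worse. You get excellent ice but little signal to align on. The poor ribosomes point to the sample too, so I'd stop trying masks.

Give the blastomeres 3 minutes in KSOM with 1.75% of each, then 3 minutes in 2.33% of each, and plunge from that, within about ten minutes of starting dissociation. How much resolution this alone recovers is uncertain, so book one short test session first.

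- Freeze a series finishing at 1.75, 2.33 and 3.5% of each, since the threshold can shift with your plunger and cell size. Expect incomplete vitrification at 1.75%. Blot well and space the cells out, as close neighbours are hardest to vitrify.
- Watch a few cells in each solution. If they shrink and haven't recovered by freezing time, add it in smaller steps and allow them to re-expand.
- Include HEK cells in the full embryo mixture, alongside untreated ones. If they turn grey too, the treatment is responsible.

Collect about five tomograms per condition at matched thickness and defocus and compare equal numbers of ribosomes, including from your current data. Take the lowest concentration that reliably stays vitreous where you mill, checking across the tilts for Bragg reflections.

If the lower dose doesn't help and the treated HEK cells look fine, the next suspect is naturally dense embryo cytoplasm, which calls for lamellae nearer 100 to 120 nm and more particles. Less likely is extra movement in poorly supported lamellae. You can check that today by comparing frame motion between your two datasets, and if it is higher, mill narrower lamellae with stress-relief cuts.

Should ice appear before contrast improves, try replacing some of the mixture with about 10% Ficoll or dextran, which stay outside the cell, and milling near the cell edge. High-pressure freezing is the fallback.

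Keep the 110 tomograms, since 12 Å is useful for lattice architecture and docking. Refining ribosomes and filaments together in M may gain a little more.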